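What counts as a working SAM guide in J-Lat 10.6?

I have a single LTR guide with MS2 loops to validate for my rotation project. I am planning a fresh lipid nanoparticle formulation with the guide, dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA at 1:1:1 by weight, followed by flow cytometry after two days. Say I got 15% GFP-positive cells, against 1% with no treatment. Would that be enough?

Best answer: No. With that much MPH, the J-Lat reporter can come on even if your guide targets nothing, and those two numbers wouldn't tell you the guide's share.

Since you're starting fresh, use 0.8 : 0.00625 : 1 by weight (dCas9-VP64 : MPH : guide). Make a twin batch with a scrambled MS2-loop guide and dose it equally. If the twin lifts GFP above untreated cells, try less MPH first, since diluting everything preserves the ratio. Count your guide as validated once it comes out clearly ahead of the twin.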